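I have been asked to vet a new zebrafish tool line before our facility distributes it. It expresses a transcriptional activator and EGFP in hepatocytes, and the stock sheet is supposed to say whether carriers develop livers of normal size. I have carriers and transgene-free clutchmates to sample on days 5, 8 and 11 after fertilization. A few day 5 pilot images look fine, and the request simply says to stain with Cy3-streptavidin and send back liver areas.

A quick table of Cy3 areas could report tiny or missing livers in fish whose livers have merely stopped staining. The signal comes from endogenous biotin, so it depends on the cells this activator might disturb. UHRF1 overexpression removes it between days 5 and 7, probably through lost hepatocyte functions. My pilot therefore cannot clear the older ages, and discarding dark fish might discard every carrier.

I will process both genotypes together. They get 4% paraformaldehyde overnight, dehydration into methanol, a night at 4°C, and rehydration. Next come 90 minutes in 3% BSA and 1:500 Cy3-streptavidin overnight at 4°C. I need the EGFP, so I will skip peroxide bleaching and check that fluorescence survives, using anti-GFP if it does not.

At all three ages I will photograph the left side in both channels. The crucial thing to look for is green liver lacking red while clutchmates stain normally. If every liver stains completely, Cy3 will do for everything.

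Otherwise I need EGFP outlines for carriers, and I must first show that they are interchangeable with Cy3 outlines. On day 5 carriers with both signals, I will trace each left lobe independently in each channel, avoiding gut and yolk. Each fish gives d = ln(EGFP area / Cy3 area), and exp(mean d) gives the ratio between labels. I want its confidence interval close to one, relative to any size defect we would care about, and no drift in d with size.

If that holds, I will use EGFP for carriers and Cy3 for clutchmates at every age. If it fails, I need sections or an independent liver reporter crossed into both groups.

This substitution has support from only one model, and later agreement is an assumption. Since silenced or dedifferentiated tissue could also lack EGFP, I will examine some older livers anatomically. The stock sheet will list projected left-lobe area, each group's label and, separately, any staining loss.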